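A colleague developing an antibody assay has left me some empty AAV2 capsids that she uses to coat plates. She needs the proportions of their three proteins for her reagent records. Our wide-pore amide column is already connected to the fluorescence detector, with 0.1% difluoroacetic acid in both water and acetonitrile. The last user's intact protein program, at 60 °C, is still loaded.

I should set the column near 25 °C and use a shallow gradient, leaving time for later peaks. Cooling strengthens retention in amide-HILIC and pulls VP1 away from VP2. Keeping the loaded program could shift enough VP1 signal into VP2's window to cut their ratio roughly in half and make the lesser protein look more abundant. Neither three distinct summits nor close replicates would warn me. Because this setting has had little testing across columns, I will also inspect the VP1/VP2 valley at 45 and 60 °C before settling on it.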